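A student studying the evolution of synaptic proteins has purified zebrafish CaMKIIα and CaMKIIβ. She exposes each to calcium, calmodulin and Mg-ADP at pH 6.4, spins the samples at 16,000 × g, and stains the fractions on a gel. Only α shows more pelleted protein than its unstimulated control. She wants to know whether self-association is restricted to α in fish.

A pellet contains only what sediments during the spin, so a supernatant can still hold clusters.

Question 1: Does her gel show that β cannot self-associate?

Answer: It does not. Mammalian β clusters largely escape 16,000 × g, probably because they are smaller or less dense than α clusters. Fish β may do likewise, however well α pellets.

Question 2: What should she do next?

Answer: She should pre-clear her stocks at 100,000 × g for 45 min, repeat the reactions, and spin equal volumes at 100,000 × g for 30 min, with both spins at 4 °C. She then compares pellet/(pellet + supernatant) with and without stimulation. Because these conditions are not established for fish proteins, she should run 16,000 × g in parallel. An increase only at the higher force suggests slowly sedimenting clusters.

Question 3: Will pelleting of free holoenzymes spoil the result?

Answer: It will not, provided the unstimulated controls stay soluble enough to reveal an increase. They measure that background, whereas clusters left in suspension cannot be corrected for.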